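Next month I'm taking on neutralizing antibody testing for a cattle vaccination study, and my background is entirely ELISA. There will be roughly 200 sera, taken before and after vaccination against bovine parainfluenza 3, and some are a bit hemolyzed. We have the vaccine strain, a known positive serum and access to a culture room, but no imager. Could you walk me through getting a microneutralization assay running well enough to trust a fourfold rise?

I'd use a 96-well assay on MDBK cells, reading cytopathic effect with an ordinary inverted microscope. Allow two to three weeks for setup.

1. Obtain cells free of BVDV and mycoplasma. Check that your fetal bovine serum lacks BVDV and PI3 antibody, or use screened horse serum.

2. Grow one virus stock, freeze single-use aliquots at −80°C, and titrate it three times under assay conditions. Use pure PI3, since other viruses in a combination vaccine would confound the readout.

3. Heat-inactivate sera at 56°C for 30 minutes and spin them clear. Mild hemolysis rarely matters, but include a serum-only well at the lowest dilution to catch toxicity.

4. Make duplicate twofold dilutions from 1:4 to 1:512 in 50 µL, extending the range if pilot sera run high. Always put each animal's paired sera on the same plate.

5. Add 100 TCID50 in 50 µL and incubate for one hour at 37°C. Then add about 15,000 cells in 100 µL, with 2 to 5% serum in the medium.

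6. Include cell controls, virus controls, a negative serum, your titrated positive and a virus back-titration in every run.

7. Read blind at a fixed time, usually day four or five. Formalin fixation and crystal violet give a permanent record. If the cytopathic effect is faint, read unfixed plates by hemadsorption with 0.5% guinea pig red cells.

8. Calculate 50% endpoints by Spearman-Kärber, consistently quoting the dilution before virus addition.

Accept runs when the cells are healthy, the back-titration is about 30 to 300 TCID50 and the positive is within twofold of its established titer. Before starting, test ten sera on three separate days. If nearly all repeats agree within twofold, a fourfold rise is credible. Repeat borderline pairs in quadruplicate.

Expect many positive baseline samples, because exposure is common and maternal antibody can mask a calf's response. Decide beforehand how to score negative baselines, for example requiring a rise from below 4 to at least 16.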